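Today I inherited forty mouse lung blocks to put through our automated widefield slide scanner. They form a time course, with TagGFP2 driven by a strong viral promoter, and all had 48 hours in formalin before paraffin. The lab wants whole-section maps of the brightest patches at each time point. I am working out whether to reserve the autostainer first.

The scanner may see the reporter unaided, since highly expressed TagGFP2 and mScarlet can outlast this fixation and embedding. The autostainer's hot retrieval could wipe that out. My first slides will just be dewaxed, brought down to water, coverslipped in DAPI antifade and scanned in FITC, with one exposure for samples and reporter-free lung.

Abundance is no promise, though, and other groups have had uneven success with different reporters and tissues. Before committing the batch, I'll compare a known expressor with its antibody-stained neighbour. Spare sections will cover any dim or empty scans.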